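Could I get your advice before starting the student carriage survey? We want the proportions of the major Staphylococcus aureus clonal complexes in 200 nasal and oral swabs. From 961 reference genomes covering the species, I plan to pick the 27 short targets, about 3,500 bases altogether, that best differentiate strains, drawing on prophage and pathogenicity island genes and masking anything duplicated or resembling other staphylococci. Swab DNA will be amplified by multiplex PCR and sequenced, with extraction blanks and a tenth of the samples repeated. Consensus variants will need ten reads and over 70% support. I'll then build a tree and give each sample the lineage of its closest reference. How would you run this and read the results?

If I imagine wrong proportions despite clean blanks and matching repeats, I arrive at target selection. Those controls show that I read the sequences correctly, but cannot show that the sequences track ancestry. Prophages and pathogenicity islands move between lineages, recombine and get lost. Unrelated strains can therefore share alleles while close relatives differ or lack the target altogether, and masking fixes none of this.

Could the effect be small? Restriction barriers do tie some mobile elements loosely to lineages, but choosing the most discriminating targets favours precisely the most changeable sequence. With only 3,500 bases, a few shared elements could decide the nearest reference, so I expect substantial, reproducible misassignment.

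Mixed carriage worries me less. It could blend consensuses in a minority of swabs, but intermediate allele frequencies should flag many of those.

I would redesign before collecting, because this tree would largely describe mobile element sharing. I would choose single-copy core targets, such as short, species-specific portions of the MLST genes plus lineage-defining SNPs, then test assignments on held-out genomes with known clonal complexes. I would report proportions among positive carriers, counting each student once and listing mixed and unassignable samples separately.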